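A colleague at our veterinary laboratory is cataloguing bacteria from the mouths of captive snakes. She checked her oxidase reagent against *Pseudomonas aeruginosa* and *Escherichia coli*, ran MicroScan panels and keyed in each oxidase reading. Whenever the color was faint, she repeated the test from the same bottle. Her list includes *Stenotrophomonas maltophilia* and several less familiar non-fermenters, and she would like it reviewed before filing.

Neither her controls nor her repeats can show whether this reagent tends to read *S. maltophilia* as positive, which alone can make MicroScan report another species. She should test it beside another manufacturer's product on the controls and several confirmed *S. maltophilia* isolates, ideally ten or more. Whichever reads those isolates as negative while detecting *P. aeruginosa* should settle conflicts. She should then retest her positives with the new product and recalculate changed entries from the existing wells, keeping positives confirmed by both. Little evidence exists, so her own paired readings are worth recording.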